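NMR relaxation dispersion is meant to tell you how much protein is bound to a partner, and how fast it exchanges. The usual fit gives free and bound protein one signal decay rate. When the bound rate is really higher, the fitted bound fraction shrinks to compensate.

Neutron reflection measures layers in films, usually by fitting one structure to several isotopic mixtures. But deuterium possibly alters assembly, so enforcing agreement can distort a layer. Both methods make an estimate pay for an untested assumption.

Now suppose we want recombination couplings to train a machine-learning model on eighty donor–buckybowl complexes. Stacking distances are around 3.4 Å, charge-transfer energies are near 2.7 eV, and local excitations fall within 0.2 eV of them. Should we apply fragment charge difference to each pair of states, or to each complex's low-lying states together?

Treating a pair as isolated is our version of the shared decay rate or shared film. The coupling has to absorb what we exclude. Neighbouring states probably contaminate the off-diagonal charge difference, the gap magnifies it, and our model could learn inflated couplings.

So don't let those 2.7 eV reassure you. Pairwise recombination couplings can run 30- to 100-fold high, even for fairly pure states, while separation couplings stay within about threefold. Take the states together, ground state included. Diagonalize their charge-difference matrix, transform the Hamiltonian, and rediagonalize inside the neutral and charge-transfer blocks. The couplings lie between blocks. Experience varies between groups, so compare both routes on several complexes, adding states until recombination stops changing.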